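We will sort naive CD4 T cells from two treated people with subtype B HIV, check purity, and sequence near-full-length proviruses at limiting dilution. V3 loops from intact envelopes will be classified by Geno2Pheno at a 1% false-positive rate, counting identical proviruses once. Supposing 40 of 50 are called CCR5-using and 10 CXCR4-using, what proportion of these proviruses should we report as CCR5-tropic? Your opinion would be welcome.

Geno2Pheno scores each V3 loop for likely CXCR4 use, and its false-positive rate is the proportion of true CCR5 viruses it would wrongly call CXCR4-using. At 1%, only the most convincing sequences receive a CXCR4 call, and everything else defaults to CCR5. This makes the ten CXCR4 calls fairly secure, but misses a substantial share of real CXCR4 users.

That matters here because the error inflates the very number being reported, and naive cells, which express abundant CXCR4 and little CCR5, are a plausible home for the missed viruses. As a rough illustration, if the cutoff detects half of CXCR4 users, the true split is about 30 CCR5 to 20 CXCR4, or 60% rather than 80%.

I would therefore present 80% only as the prediction at this cutoff and a likely overestimate. Reclassify the same sequences at a conventional 10%, report both results for each participant, and test representative envelopes, especially those that switch category, in a coreceptor entry assay. Sequences scoring well above 10% would be credible evidence of CCR5-tropic proviruses.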